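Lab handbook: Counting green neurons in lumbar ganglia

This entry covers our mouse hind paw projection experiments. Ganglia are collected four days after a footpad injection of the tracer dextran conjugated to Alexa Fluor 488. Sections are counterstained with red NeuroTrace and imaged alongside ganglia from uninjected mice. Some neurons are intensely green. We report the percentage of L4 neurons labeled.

NeuroTrace marks ribosomal RNA, which healthy neurons contain in abundance. Heavy viral GFP expression can be accompanied by lost staining and neuronal death, requiring a search for missed cells and lesion scoring. Dextran involves no vector or expression, so count normally.

1. Outline nucleated neurons on coded NeuroTrace images with green hidden, so brightness cannot guide selection.
2. Apply one threshold from uninjected ganglia, because neurons autofluoresce.
3. Report 100 × positive neurons/outlined neurons per mouse, because animals are the replicates.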